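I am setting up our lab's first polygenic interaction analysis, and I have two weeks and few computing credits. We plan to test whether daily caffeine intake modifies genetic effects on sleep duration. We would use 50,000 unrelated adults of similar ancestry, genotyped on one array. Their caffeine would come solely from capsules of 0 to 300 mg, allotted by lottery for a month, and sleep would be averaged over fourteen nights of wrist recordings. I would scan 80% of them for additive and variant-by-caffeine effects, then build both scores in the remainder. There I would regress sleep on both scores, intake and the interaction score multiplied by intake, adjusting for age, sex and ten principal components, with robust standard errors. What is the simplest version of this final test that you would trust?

I start by asking what could make the product term significant if caffeine modified nothing. Usually I would worry that genotype influences intake, or that intake tracks lifestyle, requiring covariate-by-intake terms. Here the lottery makes allotted dose independent of genotype and background, and capsules are the only source, so those routes are closed.

Could a curved dose response masquerade as interaction? That needs the score to be related to dose, which randomization also prevents. Sleep might become more variable at high doses, but robust standard errors cover that. Overfitting is dealt with by estimating weights in one group and testing in another, while unrelated participants, similar ancestry, one array and principal components leave little room for structure or technical artefacts.

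Do I need the additive score multiplied by intake too? If caffeine simply amplifies ordinary genetic effects, the interaction score could pick that up. But that is still modification of genetic effects on hours slept, which is the question asked. The extra term would address what kind of modification it is.

Could a real effect be missed? Fourteen nights reduce nightly noise, and 0 to 300 mg gives useful contrast. Still, 50,000 × 0.8 = 40,000 people is modest for learning small interaction weights, so the score may predict weakly in the remaining 10,000. That limits power without invalidating the test.

I would run exactly the regression you propose, using allotted dose as intake, with one two-sided robust test of the interaction-score-by-intake coefficient. My one precaution is to fix variant selection and weights before looking at the held-out outcomes. I am confident in its validity, though I expect a small or null signal, and a null would mean only that this score did not detectably predict caffeine response.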